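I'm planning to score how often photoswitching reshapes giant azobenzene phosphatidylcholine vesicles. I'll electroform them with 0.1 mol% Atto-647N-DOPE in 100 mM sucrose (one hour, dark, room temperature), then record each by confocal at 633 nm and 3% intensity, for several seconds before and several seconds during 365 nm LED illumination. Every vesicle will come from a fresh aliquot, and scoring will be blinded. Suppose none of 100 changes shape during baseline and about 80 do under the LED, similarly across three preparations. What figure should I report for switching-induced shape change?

Each vesicle serves as its own control, and the quiet baseline shows that spontaneous changes and 633 nm imaging contribute little over this interval. Fresh aliquots also mean that no vesicle has already been switched by an earlier exposure.

Could the label be responsible once the LED comes on? At one molecule per thousand lipids, it should have a negligible effect on mechanics, and it is present during baseline too. Photo-oxidation would need appreciable dye excitation and susceptible lipid, but Atto-647N absorbs weakly at 365 nm, exposure lasts only seconds, and azobenzene phosphatidylcholine lacks the usual oxidisable alkene chains. The azobenzene is about a thousand times more abundant, absorbs strongly there and changes membrane area directly as it isomerises. The dye is not a credible explanation for a response this common, and there is no background to subtract.

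Report that about 80% of vesicles changed shape on photoswitching (80 of 100, with a 95% confidence interval of roughly 71–87%), against 0 of 100 at baseline, consistently across three preparations.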